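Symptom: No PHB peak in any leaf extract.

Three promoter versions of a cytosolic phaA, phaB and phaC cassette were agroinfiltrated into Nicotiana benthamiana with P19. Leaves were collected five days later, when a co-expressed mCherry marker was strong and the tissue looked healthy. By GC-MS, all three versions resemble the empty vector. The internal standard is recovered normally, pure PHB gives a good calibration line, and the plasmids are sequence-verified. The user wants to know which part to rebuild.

Repeat the experiment with the same plasmids, adding a second infiltration on day 5 and delaying harvest until day 13. The likeliest cause is that the polymer had too little time to accumulate. Bright mCherry shows that delivery and expression worked, but a functioning cytosolic pathway can still contain no detectable PHB at that stage.

Mark the infiltrated zones at the start so that you can treat them again with identical, freshly grown mixtures. Treat the empty-vector zones twice as well. Do not bring the harvest forward because the marker fades or because you fear toxicity. Record any injury when you sample, and freeze about 100 mg of weighed tissue from each of roughly ten replicates.

Compare promoters once the reference cassette reads above the empty vector and the quantification limit. An empty immunoblot on day 13 is no reason to rebuild, since the enzymes can disappear while their product remains.

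Shorter schedules and single infiltrations are not well characterized, so try them alongside this schedule before adopting them.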